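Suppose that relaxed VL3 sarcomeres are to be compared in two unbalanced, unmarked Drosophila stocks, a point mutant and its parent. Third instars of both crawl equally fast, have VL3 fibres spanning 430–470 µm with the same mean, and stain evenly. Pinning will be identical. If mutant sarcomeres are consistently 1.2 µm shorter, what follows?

A group comparison can mislead when the measurement also tracks growth. Slow-growing yeast, for instance, add little volume before committing to division and so falsely seem to commit early. Likewise, small larvae can have short sarcomeres. That relationship varies between laboratories and should be checked wherever sizes differ, with one muscle compared inside a window such as 400–500 µm.

The bias, however, is roughly the slope multiplied by the gap in mean fibre length, and here that gap is zero. Nor is there Tubby to shorten sarcomeres, or sluggishness to lengthen them.

Average the fibres for each larva and compare genotypes in the ordinary way. The result would show shorter sarcomeres in the mutant, unexplained by size.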